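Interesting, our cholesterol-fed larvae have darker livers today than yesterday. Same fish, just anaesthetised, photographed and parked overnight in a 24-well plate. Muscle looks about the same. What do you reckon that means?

Most likely they really have gained liver fat overnight, since unchanged muscle argues against a lighting difference. I'd consider these in order:

1. If the wells had no food, fasting probably darkened them, perhaps by moving body fat into the liver. Cholesterol-fed livers tend to keep darkening over two days unfed, while plain-diet ones usually stay clear. Check in your stock by comparing fed and unfed siblings on both diets at 0, 24 and 48 hours. If only the unfed darken, score after a 48-hour fast to catch the most affected larvae, or feed between sessions to follow diet alone.
2. Yesterday's meal may still have been loading the liver, in which case siblings kept on cholesterol food should darken too. Always image at the same interval after feeding.
3. A different tilt or an emptier gut can change the apparent darkness. Remount a few left side up at identical exposure and see whether the difference survives.

Confirm with Oil Red O on a few. If darkness doesn't track lipid, suspect injury, and shorten anaesthesia and refresh the water.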